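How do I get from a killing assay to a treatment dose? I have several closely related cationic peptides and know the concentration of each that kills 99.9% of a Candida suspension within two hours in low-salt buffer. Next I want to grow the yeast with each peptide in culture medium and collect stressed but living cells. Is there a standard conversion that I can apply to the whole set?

Best answer: Numbers like yours come from briefly exposing many cells to peptide, with little salt to screen its attraction to their surface, and demanding that nearly all die. Moving to medium adds salt, which weakens the peptide. It usually also brings far fewer cells, longer exposure and an easier endpoint, all of which can lower the amount needed.

The balance differs even between close relatives. A salt-tolerant peptide may inhibit growth at its buffer killing concentration, so its sublethal dose lies below that figure. A sensitive one may need a few tens of times its buffer figure. A blanket tenfold increase can therefore leave you with no growth in some flasks. Treat each peptide separately.

1. Judge its salt tolerance. Hydrophobicity and several aromatic residues are hints. Retained killing in phosphate-buffered saline is better evidence, supported by helicity that rises with salt in circular dichroism. Strength in buffer does not tell you.
2. Run twofold dilutions from about 0.4 to 100 μM with your final medium, cell density and duration. Use XTT reduction to find the IC90, the concentration that lowers metabolic activity by 90%.
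3. Begin at a quarter to a half of that IC90, and adjust from the curve to get enough biomass.
4. If a pilot is impossible, try a quarter to a half of the buffer killing concentration for a likely tolerant peptide at a few thousand cells per millilitre. Try roughly 8 to 15 times the buffer figure for a sensitive one. Both are guesses, especially if you do not know the composition.
5. Run a dilution plate beside the cultures. Harvest only if treated cells grew substantially, but less than controls, and mostly kept intact membranes.

The evidence is narrow and the link to structure is only a correlation, so trust your own plate first. Do not carry these doses into dense cultures, biofilms or plasma.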